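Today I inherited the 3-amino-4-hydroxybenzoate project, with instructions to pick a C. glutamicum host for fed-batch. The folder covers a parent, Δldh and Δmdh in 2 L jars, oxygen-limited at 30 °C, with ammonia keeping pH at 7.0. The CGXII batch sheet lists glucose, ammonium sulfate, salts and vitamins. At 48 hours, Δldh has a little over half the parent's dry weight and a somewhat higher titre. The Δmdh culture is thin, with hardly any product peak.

Most people would first blame lost NAD+ regeneration, then either keep the parent or engineer another electron sink. Before I do either, I notice that the batch sheet has no urea. Adding it can lift Δldh growth to about the parent's level, so I cannot yet call this defect an unavoidable cost of the deletion.

Why might it matter? Our pump delivers ammonia in response to acid, so removing lactate also cuts the nitrogen feed. I could calculate whether the ammonium sulfate suffices, but that would miss urea's CO2, which may help recycle NADH through succinate. Both explanations remain unproven.

I will start by dividing each 48-hour titre by its dry biomass. That puts Δldh well ahead, and its absolute titre backs it up. I will drop Δmdh, since it offers almost no product to recover.

The essential experiment is parent and Δldh, each with no urea or 5 g/L filter-sterilised urea on top of the ammonium sulfate. Triplicates make twelve runs. Every jar needs the same volume, impeller speed and airflow, because a zero oxygen reading does not tell me the supply. I will hook up acid for any early alkaline drift.

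I need ammonia consumption, residual ammonium, organic acids and amino acids from each jar. With acids in mol/L, 14 × (lactate + acetate + 2 × succinate) estimates the g/L of nitrogen dosed, which I can compare with the pump log.

I am looking for near-parental growth and glucose uptake with production still ahead. The evidence for rescue is slim, so I want to see it in our strain. I will also watch for extra succinate and acetate. If time allows, separate equivalent additions of ammonium and bicarbonate can probe the cause.

If growth recovers, both strains go into fed-batch with urea. Titre, yield and volumetric productivity will decide, and I should expect a more modest gain than today's ratio implies.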